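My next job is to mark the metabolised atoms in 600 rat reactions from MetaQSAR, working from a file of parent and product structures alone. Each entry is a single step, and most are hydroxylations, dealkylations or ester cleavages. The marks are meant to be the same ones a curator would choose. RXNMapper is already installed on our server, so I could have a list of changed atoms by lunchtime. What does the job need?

I should align the pairs by maximum common substructure (MCS) and choose sites with the AutoSOM chemical rules. On MetaQSAR, that combination matches curators exactly more than nine times in ten. The lunchtime route manages about half on this database, and merely swapping in MCS or LocalMapper manages two thirds. So the rules deserve most of my effort.

I will standardise charges and tautomers, then sort the pairs by whether non-hydrogen atoms are gained or lost. For a hydroxylation, I mark the atom that gains oxygen. For a dealkylation, I mark the departing carbon at the cut, and for an ester cleavage, the carbonyl carbon. Pairs that are neither simple gains nor simple losses count as complex. There I mark hydrogen or charge changes if the skeleton is intact, and otherwise use a looser alignment to find changed environments. Symmetry-equivalent atoms get marked too.

About a fifth of MetaQSAR's complex reactions come out wrong, so I will run AutoSOM in the morning and read through that group in the afternoon.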